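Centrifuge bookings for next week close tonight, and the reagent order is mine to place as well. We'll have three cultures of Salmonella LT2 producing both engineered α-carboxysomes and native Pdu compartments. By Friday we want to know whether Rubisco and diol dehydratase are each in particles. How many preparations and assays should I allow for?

Three cultures means six preparations. Although the particles are alike in size, each compartment's protocol recovers only its own enzyme's activity detectably from these cells, so economising could make a packaged enzyme seem unpackaged. I'll halve each culture before lysis and keep both protocols intact. The carboxysome halves need CelLytic B, sucrose, the sonicator and spins at 12,000, 47,000 and 105,000 × g. The Pdu halves need B-PER II, lysozyme, DNase I and spins at 12,000 and 20,000 × g. I'm booking both workflows and ordering enough to assay all six for both enzymes at equal protein.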